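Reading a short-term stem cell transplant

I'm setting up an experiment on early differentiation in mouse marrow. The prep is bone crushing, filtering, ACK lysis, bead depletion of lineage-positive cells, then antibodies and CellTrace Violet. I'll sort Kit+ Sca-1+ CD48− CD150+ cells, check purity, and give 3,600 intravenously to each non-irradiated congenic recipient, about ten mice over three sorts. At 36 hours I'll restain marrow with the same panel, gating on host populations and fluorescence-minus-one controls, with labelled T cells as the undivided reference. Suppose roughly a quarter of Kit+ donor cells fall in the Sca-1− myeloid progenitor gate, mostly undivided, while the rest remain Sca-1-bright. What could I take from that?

The interpretation depends on the cells having been Sca-1-positive when injected, having really lost the marker, and having not divided in between.

The main alternative is that Sca-1-negative progenitors came through the sort. Your purity check puts a limit on this. If impurities are around 1%, they would need roughly a thirtyfold advantage in recovery over the stem cells to make up a quarter of the Kit+ donor population. Expansion cannot supply that advantage, because the cells are mostly undivided, and such a large homing advantage is implausible. With a normally clean sort, contaminants would account for only a small part of what you see.

The Sca-1 loss is also credible. Crushing and ACK lysis involve no protease digestion that might strip surface markers, and you restain at harvest, so you are not relying on antibody left over from the sort. The host populations and the remaining Sca-1-bright donor cells show that staining worked in the same tube, while the fluorescence-minus-one controls define the negative boundary.

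The timing fits as well. Quiescent stem cells often take longer than 36 hours to complete a first division, particularly in an unconditioned host. A division would halve the dye signal, and the labelled T cells provide a reference for undiluted dye. Donor events will be few, so report counts for each mouse and show that the pattern holds across the three sorts.

You could conclude that about a quarter of the recovered Kit+ donor cells, derived from phenotypically defined stem cells, acquired a myeloid progenitor surface phenotype within 36 hours of transplantation, and that most of these did so without dividing. Claiming restricted lineage potential would take colony assays or retransplantation, but your result would support the conclusion that this change of phenotype can precede the first division.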